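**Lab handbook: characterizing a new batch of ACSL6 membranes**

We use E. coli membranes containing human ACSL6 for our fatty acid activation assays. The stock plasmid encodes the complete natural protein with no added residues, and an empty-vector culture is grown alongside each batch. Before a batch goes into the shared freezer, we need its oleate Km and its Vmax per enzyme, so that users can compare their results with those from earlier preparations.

Use the standard assay with the existing plasmid. Recloning becomes worthwhile when an ACSL carries a C-terminal tag, which can leave ACSL6 working at about one tenth of its N-terminally tagged rate. Our protein has nothing attached, so that concern does not apply.

1. **Process both cultures identically.** The empty-vector membranes measure the host's contribution, and they can only do that if they have had the same handling.
2. **Quantify ACSL6 with our usual anti-ACSL6 antibody and reference sample.** Expression varies between batches, so total protein is a poor guide to enzyme content. Sum the signals around 70 and 140 kDa, because some dimer persists in mild SDS.
3. **Set Triton X-100 to about 0.1 mM.** Micelles begin forming around 0.3 mM, and 1 mM costs about half the activity. Dilution reverses this inhibition.
4. **Choose ATP by titration from 1 to 20 mM.** A large excess is counterproductive, with strong inhibition possible at 50 mM. Use the same concentration for batches you intend to compare.
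5. **Assay oleate concentrations on both sides of the expected Km.** Stop reactions before 20% is consumed, so that depletion does not seriously distort the initial rates.
6. **Calculate specific activity.** Take the sample rate minus the empty-vector rate, then divide by the ACSL6 amount. This removes both background and differences in expression.
7. **Fit Vmax and Km, and record them as measured.** Include uncertainties and assay conditions so that others can judge whether batches agree. If the values fall within our usual range, release the batch. Otherwise, review the blot and reagents and repeat the assay.

Other groups have had mixed results with tags, and the size of the penalty is uncertain. If you ever introduce a tagged plasmid, check its kinetics against these membranes before adopting it.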